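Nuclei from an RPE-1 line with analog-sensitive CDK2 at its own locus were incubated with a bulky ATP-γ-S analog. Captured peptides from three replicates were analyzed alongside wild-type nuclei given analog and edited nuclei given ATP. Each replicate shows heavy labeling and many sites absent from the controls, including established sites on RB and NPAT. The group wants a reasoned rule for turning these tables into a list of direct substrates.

Pooling every identified peptide would wrongly credit CDK2 with background and chance identifications. The proper rule follows from the ways a peptide can enter the table.

A genuine site appears when the engineered kinase transfers enough thiophosphate to pass the detection limit. Early in the reaction, that amount is roughly proportional to active kinase × unoccupied sites × time. If kinase is scarce or sites are already filled, even a knock-in that responds to inhibitor can give faint labeling and miss known targets. One would then express extra analog-sensitive kinase and confirm partner binding.

Here labeling is heavy and specific, and RB and NPAT are recovered. The product is evidently large enough, so the existing data can be filtered in the ordinary way.

1. Real labeling should recur, whereas chance identifications tend not to. Call the sets of confidently localized sites in the replicates R1, R2 and R3, and take their intersection.
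2. Other enzymes may use a little analog. Their products appear in the wild-type set, W, which must be removed.
3. Some peptides survive capture without any thiophosphate. They appear in the ATP set, A, which must also be removed. The rule is therefore: candidates = (R1 ∩ R2 ∩ R3) minus (W ∪ A).
4. A sound filter should preserve established targets, so confirm that the RB and NPAT sites remain.
5. Isolated nuclei differ from living cells. Compare the candidates with phosphoproteomics of the inhibitor-treated line. CDK1 can phosphorylate many of the same sites, so inhibiting both kinases may expose a masked response.
6. Test the candidates on which conclusions depend with purified CDK2 and its cyclin.

The result is a list obtained at native kinase abundance, with no need for overexpression. Detection still depends on protein abundance and suitable tryptic peptides, so absence from the list does not exclude a substrate.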